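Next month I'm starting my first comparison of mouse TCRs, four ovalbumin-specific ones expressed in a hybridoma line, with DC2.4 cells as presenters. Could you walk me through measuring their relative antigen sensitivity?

Run a peptide titration for all four lines together and compare their EC50s for IL-2 release.

1. Check restriction first. DC2.4 cells present SIINFEKL well on H-2Kb, but class II receptors may need interferon gamma pretreatment to raise I-Ab. Confirm that the hybridoma has the appropriate CD8 or CD4.
2. Sort the lines for similar surface TCR and coreceptor, since both affect sensitivity, and freeze early stocks.
3. Seed 20,000 to 50,000 DC2.4 cells per well in flat-bottomed 96-well plates and let them attach.
4. Add tenfold peptide dilutions in triplicate, from 1 µM to 0.1 pM for SIINFEKL, or threefold steps from about 30 µM for OVA 323-339. Change tips at each step, because carryover flattens curves.
5. Add 50,000 to 100,000 hybridoma cells, making 200 µl in total. Include no-peptide, TCR-negative and plate-bound anti-CD3 controls, plus OT-I or OT-II if available.
6. Collect supernatants at 18 to 24 hours for IL-2 ELISA, freezing the remainder in case you need to dilute it.
7. Fit four-parameter curves and compare log EC50s across three independent experiments, reporting maxima separately.

Use the first run to find the range, then repeat with threefold steps around the midpoints. If IL-2 is weak, try CD69 by flow, gating out the DC2.4 cells. CD69 plateaus, so weaker receptors can catch up overnight. The best time for your hybridoma is uncertain, so pilot 2, 4, 6 and 20 hours and read CD69 when the strongest line is above background but still rising. Use whole ovalbumin only if you also want to test processing.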